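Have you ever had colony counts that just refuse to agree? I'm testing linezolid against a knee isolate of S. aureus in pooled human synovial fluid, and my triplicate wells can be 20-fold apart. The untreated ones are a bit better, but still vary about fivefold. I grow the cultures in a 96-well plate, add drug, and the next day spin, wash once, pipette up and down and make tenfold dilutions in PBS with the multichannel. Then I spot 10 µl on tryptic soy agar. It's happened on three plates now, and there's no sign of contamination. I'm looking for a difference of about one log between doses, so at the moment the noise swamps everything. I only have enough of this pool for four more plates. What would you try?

Clumping is by far the likeliest cause. S. aureus forms tough, fibrin-containing aggregates in synovial fluid that survive pipetting, and each gives one colony whether it holds one cell or thousands. I'd make these changes, in order of priority.

1. Digest before diluting. Start with proteinase K at 100 to 200 µg/ml for 30 to 60 minutes at 37°C. Add it directly to the well so that attached material is recovered too, then transfer everything to a tube and vortex. Five minutes in a sonicating bath helps, as does hyaluronidase if the fluid stays stringy.

2. Wash only after digestion. Pellets are loose in viscous fluid, and aspirating one clump can remove much of the population. Spin at about 10,000 g for five minutes and leave a little liquid behind.

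3. Tighten the plating. Dilute in PBS with 0.05% Tween 80, change tips at every step and average three spots. Spread 100 µl if spots give fewer than about ten colonies.

4. Make the wells alike. Mix the thawed pool well, dispense it, then inoculate each well separately, since a bulk mixture starts clumping within minutes. Fill the outer wells with PBS to limit evaporation.

Before spending another plate, run just twelve wells, six untreated and six with one linezolid dose. Process half of each your usual way and half with digestion, and look at both under the microscope. Fewer clumps with higher, tighter counts would confirm the diagnosis. Put a broth culture through the same digestion to check that it doesn't reduce viability.

Aim for replicates within two- to threefold, at which point four wells per dose, analysed as log counts, should resolve one log. Use the remaining fluid for three separate days, and include starting counts because linezolid is mainly bacteriostatic.

If the scatter persists, digest for longer and grow each culture in its own low-binding tube, so that nothing is transferred until it has been dispersed.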